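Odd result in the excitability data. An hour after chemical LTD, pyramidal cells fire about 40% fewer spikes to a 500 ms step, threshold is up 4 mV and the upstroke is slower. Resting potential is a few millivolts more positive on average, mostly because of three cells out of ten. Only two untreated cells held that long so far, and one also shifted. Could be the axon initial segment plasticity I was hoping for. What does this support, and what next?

So far this supports reduced excitability after an hour of recording, but not yet an effect of LTD or the axon initial segment (AIS). Rundown is my first bet, since one of two controls shifted too. Dialysis, rising series resistance and sodium channel inactivation in depolarized cells could each contribute. AIS changes remain possible, but these measurements aren't specific to them.

- Reanalyse without the three depolarized cells, reporting both versions. Plot each cell's threshold change against its changes in resting potential, series resistance and input resistance. An effect surviving in the stable seven would be encouraging.
- Check bridge balance, capacitance compensation and final electrode offset. Drift shifts rest, threshold and peak together, but cannot slow the upstroke.
- Check whether those three ever repolarized after induction. In adult slices, NMDA followed by plain washout can leave some cells depolarized, probably because it lingers. If that fits, follow NMDA immediately with 100 µM AP5 for five minutes, which still permits LTD, and give controls the same step.
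- Make the next experiment fresh patching an hour after NMDA or vehicle, measuring within five minutes of break-in from a common membrane potential. Interleave about 15 cells per group across five or more animals, collecting rheobase, firing curves and phase plots. Use perforated patch if you need measurements within the same cell.
- Fill cells with biocytin and stain for ankyrin G and sodium channels, measuring AIS length and position blind. Channel loss can occur without a change in length.

If the difference persists in freshly patched cells with healthy resting potentials and AP5 during induction prevents it, you have a real treatment effect worth localizing. If it vanishes, prolonged recording or poor recovery from NMDA was the likely cause.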